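TN6, a mutant of the chaperone TAPBPR, cannot grip folded MHC-I immune proteins, so it looks like an ideal inactive control. Produced in excess, it nevertheless restores their delivery to the cell surface, probably by helping molecules that are still folding.

Mouse kidney extract is equally stubborn. After heating and chemical inhibition intended to suppress native phosphatases, some unknown enzyme can keep working and be counted as an added reporter. Both experiments rest on a supposed blank that still produces a large signal.

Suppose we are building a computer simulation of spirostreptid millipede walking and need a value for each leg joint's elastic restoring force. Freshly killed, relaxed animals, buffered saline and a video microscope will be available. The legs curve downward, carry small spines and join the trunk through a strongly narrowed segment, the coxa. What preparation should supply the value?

We need a blank for hydraulic force, and whatever survives in that blank will be booked as elasticity. A severed leg is the obvious candidate, so compare it with the others.

| Case | Supposed blank | What remains |
|---|---|---|
| Chaperone | TN6 mutant | Probably help with folding |
| Kidney | Treated extract without reporter | Native enzyme activity |
| Leg | Limb without trunk | Probably enclosed fluid |

The simulated springs would come out too strong. The match is imperfect, because kidney background can be estimated from mice given no reporter, whereas we have no springless millipede. We must let the fluid escape.

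A severed leg can still work hydraulically: its coxa appears to retain hemolymph, letting the bend itself create the straightening pressure. Film comparable bends before and after removing the coxa. Evidence is thin, but expect a change from tenths of a second to several seconds. Then halve both segments adjoining a joint and test it with the ends open. Failure to extend suggests little elasticity. Don't convert time ratios into shares of force. Obtain the model's values by measuring torque over a range of angles with internal pressure controlled.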